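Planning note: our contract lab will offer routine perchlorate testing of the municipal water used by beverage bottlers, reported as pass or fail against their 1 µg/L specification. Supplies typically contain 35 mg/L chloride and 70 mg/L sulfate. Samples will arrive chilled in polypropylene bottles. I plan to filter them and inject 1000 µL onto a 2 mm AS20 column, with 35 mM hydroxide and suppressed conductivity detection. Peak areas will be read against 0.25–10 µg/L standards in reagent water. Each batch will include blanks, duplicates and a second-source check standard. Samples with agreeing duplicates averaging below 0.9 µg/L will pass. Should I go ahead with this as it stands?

I am injecting 1 ng of perchlorate at the specification, about 10 pmol. That is measurable by suppressed conductivity on a 2 mm column, and my standards bracket it. Perchlorate is stable in chilled, treated water and does not stick appreciably to polypropylene, so storage is unlikely to matter. Blanks should catch contamination.

The same millilitre also contains about 1 µeq of chloride and 1.5 µeq of sulfate, plus bicarbonate, so the matrix outweighs the analyte by at least 250,000 to one in charge. From memory, the column capacity is around 80 µeq. I am using only a few percent of it, so gross overload is unlikely, and strongly retained perchlorate should focus reasonably well.

Detection is less comfortable. Perchlorate comes out as a very small peak on the tail of those enormous early ones. A residual signal of only a minute fraction of their height can rival it, and modest broadening on that sloping baseline can remove part of the integrated area, though results differ between labs on whether this happens at ordinary tap-water salt levels. My reagent-water standards will have neither problem. I cannot calculate the loss from these figures, but I can calculate what I can afford: passing below 0.9 µg/L allows only 10%, before any random error. At 80% recovery, which would be unremarkable at this level, water containing 1.1 µg/L reads 0.88 and passes.

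None of my controls would show this. Duplicates share the same bias, blanks contain no perchlorate to lose, and a second-source standard in clean water checks only the calibration. Different municipal supplies could also give different recoveries.

I should not launch as it stands, because there is a real risk of passing noncompliant water with every check looking good. I will first measure recovery and precision near 1 µg/L in the saltiest expected water, and set the pass threshold from those results. In routine batches I will include a 1 µg/L spike of each supply, withholding a pass whenever its recovery is too low to support one.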